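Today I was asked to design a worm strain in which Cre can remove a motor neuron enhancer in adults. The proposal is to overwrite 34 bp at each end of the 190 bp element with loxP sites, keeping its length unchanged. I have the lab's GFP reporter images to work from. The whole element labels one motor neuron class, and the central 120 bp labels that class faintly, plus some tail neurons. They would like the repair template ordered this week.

The adult experiment depends on this enhancer working normally until Cre arrives. Our only support is a deletion, and what I am about to build is a double substitution. Those create different spacing and junctions, and a core that is active alone can be completely silent between replaced ends. I could produce a worm that lacks enhancer activity from the embryo onward. The faint, wider pattern makes me especially unwilling to treat the center as the whole element in miniature.

I'll first choose the shortest fully specific fragment as my benchmark, leaving a margin outside the conserved region in case the alignment misses its edges. For each truncation I'll record motor neurons and other cells separately, and I'll also flip the center to see whether its activity survives.

The decisive reporters come next. Each end gets removed alone and together with the other, and then overwritten at equal length in the same three combinations, using the actual loxP sequence. The template order waits for these.

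To understand what the center contributes, I'll test its halves and block mutations for activating and dampening parts. Anything informative goes back into the benchmark before I call it necessary there.

If overwriting silences what trimming spares, blaming a chance repressor site in loxP would be premature. I'll try an unrelated replacement and native fragments of intermediate length. Silence from different sequences at separate ends would make that accident less plausible. I'll believe a dark construct only after seeing several independent lines that carry the transformation marker, imaged beside the benchmark.

Should the ends matter, I'll move the loxP sites outside the whole element and retest. Little is known about how often these tests disagree, and a reporter may not predict the native locus, so I'll also check the gene's expression in the finished strain without Cre.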